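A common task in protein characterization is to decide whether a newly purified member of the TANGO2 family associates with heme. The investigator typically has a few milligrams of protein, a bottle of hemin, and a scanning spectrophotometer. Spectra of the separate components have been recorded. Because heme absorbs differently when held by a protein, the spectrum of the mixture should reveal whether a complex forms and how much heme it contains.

Establish incubation time and redox conditions before varying concentration. Hemin is ferric, and its mixture with these proteins can take over four hours to develop a Soret peak. Reductant can hasten and enlarge the peak, so an early scan in plain buffer risks a false negative.

Combine untagged or Strep-tagged protein with fresh hemin, each at 10 µM, with and without 5 mM fresh dithiothreitol (DTT). Hold the reactions in darkness at 20 °C. Record 300–600 nm spectra on mixing, after half an hour, and every hour for six hours. Because DTT can alter heme in air, age hemin-only and protein-only controls under both conditions and subtract their buffer-corrected spectra.

If a band grows near 412 nm, note when it levels off. Titrate 0–30 µM hemin in separate tubes for that duration under the better condition. Saturation near 10 µM suggests one heme per protein.

Evidence for the delay comes largely from one bacterial protein, and proteins that bind promptly do not need this extended procedure.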